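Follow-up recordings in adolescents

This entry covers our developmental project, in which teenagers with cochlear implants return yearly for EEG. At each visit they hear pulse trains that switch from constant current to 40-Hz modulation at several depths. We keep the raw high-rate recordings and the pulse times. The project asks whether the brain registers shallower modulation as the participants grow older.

Measure the 40-Hz steady-state response during modulation. The cortical change response usually disappears below full depth despite continued encoding, which inflates fitted thresholds.

1. Interpolate across pulses in the opposite mastoid channel before filtering, because artifact mimics responses.
2. Record full-depth modulation at 34, 37, 40 and 43 Hz to verify removal. Unwrapped phase-lag slope (degrees/Hz) divided by 360 gives latency, which is 0.03–0.05 seconds for adult neural activity and near zero for artifact. Check every teenager, since children remain unvalidated.
3. In clean recordings, report the shallowest depth passing Hotelling's T² as an upper bound, because weaker responses can escape detection.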